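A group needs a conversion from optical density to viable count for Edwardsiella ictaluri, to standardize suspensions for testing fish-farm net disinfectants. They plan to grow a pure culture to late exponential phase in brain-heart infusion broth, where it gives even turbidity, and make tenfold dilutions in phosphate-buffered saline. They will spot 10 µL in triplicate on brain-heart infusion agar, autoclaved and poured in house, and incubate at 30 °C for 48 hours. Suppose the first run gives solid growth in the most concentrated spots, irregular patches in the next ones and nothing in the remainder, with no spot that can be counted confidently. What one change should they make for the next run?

Start with what tenfold dilution ought to produce. If one spot holds several hundred colonies merging together, the next should hold several dozen, and the next a handful. Here the growth goes from solid to ragged to absent, and the countable stage is missing.

Could the steps simply be too wide? That might leave an awkwardly sparse spot, but hardly a blank one after a crowded one. Clumping is unlikely with evenly turbid broth, and would tend to scatter stray colonies down the series. Wet agar could smear the spots, but would not erase the dilute ones. Buffered saline should be tolerable over ordinary handling times.

This organism does grow slowly, so longer incubation is tempting. However, 48 hours at 30 °C should normally give at least small colonies, and slowness alone should leave a fine, even stippling. Irregular patches suggest that cells survive where they have close neighbours.

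Plate counting takes for granted that a lone cell grows as readily as one in a crowd, which is generally true of the hardy organisms on which it became routine. But rich agar that has been autoclaved can contain peroxide, generated during heating and subsequent exposure to air and light. A dense spot shares enough catalase to clear its surroundings, an intermediate spot manages only in places, and isolated cells die. Even a catalase-positive species can be overwhelmed as single cells. That would explain all three zones, and it means finer dilutions could yield a falsely low count, leaving the disinfectant challenge heavier than intended.

For the next run, they should supplement the agar with a peroxide scavenger, adding filter-sterilized sodium pyruvate to about 0.1% after autoclaving and cooling. As the one check, they should spot the same dilutions on unsupplemented agar alongside. I expect separate colonies to appear further down the series, falling roughly tenfold per step. I am moderately confident, since peroxide is inferred from the pattern and has not been measured.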